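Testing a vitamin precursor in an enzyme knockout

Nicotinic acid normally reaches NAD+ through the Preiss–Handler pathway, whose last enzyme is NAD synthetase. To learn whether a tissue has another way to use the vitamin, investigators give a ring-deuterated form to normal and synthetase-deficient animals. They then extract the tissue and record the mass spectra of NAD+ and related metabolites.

A ring label reveals only where the ring goes, and a precursor can contribute by carrying ribose. The enzyme BST1 converts nicotinic acid riboside (NAR) to nicotinamide riboside (NR) by exchanging bases:

labeled NAR + unlabeled nicotinamide → unlabeled NR + labeled nicotinic acid

NR needs no synthetase to become NAD+, so the pool may grow substantially while gaining almost no deuterium.

The sound test is therefore one of amount. Include vehicle controls for each genotype, measure every NAD+ isotopologue per gram of tissue, and correct for natural abundance. Subtract vehicle means from treated means for the total, unlabeled and labeled pools, and attach confidence intervals. The total establishes whether there was a response.

Only then read the pattern. A mostly labeled gain means the ring was kept. An unlabeled gain accompanied by rising labeled NAR and unlabeled NR points to exchange, whereas one without them might reflect decreased consumption.

The bypass rests on sparse mouse evidence and probably requires plentiful BST1 and NAR. Check both before extending it to another tissue or dose.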